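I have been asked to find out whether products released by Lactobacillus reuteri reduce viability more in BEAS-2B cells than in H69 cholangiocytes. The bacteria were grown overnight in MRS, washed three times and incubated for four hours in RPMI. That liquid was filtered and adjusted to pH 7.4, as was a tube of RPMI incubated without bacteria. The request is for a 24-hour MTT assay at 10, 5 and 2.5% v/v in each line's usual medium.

My first question is what else reaches the cells along with the bacterial products. When a supernatant is spent MRS, the broth itself can dominate the result. Around 3% can halve the BEAS-2B signal in a day, whereas H69 needs roughly ten times as much. With that material, I would titrate plain broth to well below 1% and compare the lines only where both tolerated it.

These bacteria, though, were washed and moved into RPMI before collection. The MRS went out with the washes, and I am adding cell culture medium to cell culture medium. I have no broth limit to find, so the requested doses can stand.

I will plate untreated cells, cell-free blanks, the three sample doses and the same amounts of bacteria-free RPMI. Viability is 100 × (treated − blank)/(untreated − blank). I will divide each sample's viability by that of its RPMI control, repeat with independent preparations, and compare the two lines at each dose with confidence intervals. I can seed the plates today.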